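When does a negative result show that something cannot happen? Caspase-8 cleaves the protein gasdermin E only weakly in ordinary buffer, even with every control working. Make the buffer mildly acidic, as stressed cells can become, and cleavage improves markedly, by an unknown mechanism.

Glial progenitors likewise produce few dopamine neurons in a standard conversion medium. Changing the base and dropping the drug cocktail that fibroblasts need raises the yield greatly, perhaps because glia start closer to neurons. Each apparent inability reflects a mismatch between candidate and conditions.

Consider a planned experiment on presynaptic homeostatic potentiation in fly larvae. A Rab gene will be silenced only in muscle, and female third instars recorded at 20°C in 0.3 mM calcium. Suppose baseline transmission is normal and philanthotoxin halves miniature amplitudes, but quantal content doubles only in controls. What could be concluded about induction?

Only one condition has been sampled, so a narrowed working range would look like a lost ability. Calcium now stands where pH and medium stood. Some such knockdowns compensate at the physiological 1.5 mM, for unexplained reasons, and neither muscle specificity nor normal baseline release excludes this. Blaming induction could misplace the defect.

The supported conclusion is only that potentiation fails at 0.3 mM. To go further, voltage-clamp treated and untreated muscles of both genotypes at 1.5 mM, with magnesium constant. Then expose preparations to toxin at 0.3 mM and record immediately on changing to 1.5 mM. Doubled quantal content in the knockdown would argue that induction occurred and low calcium prevented its expression.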